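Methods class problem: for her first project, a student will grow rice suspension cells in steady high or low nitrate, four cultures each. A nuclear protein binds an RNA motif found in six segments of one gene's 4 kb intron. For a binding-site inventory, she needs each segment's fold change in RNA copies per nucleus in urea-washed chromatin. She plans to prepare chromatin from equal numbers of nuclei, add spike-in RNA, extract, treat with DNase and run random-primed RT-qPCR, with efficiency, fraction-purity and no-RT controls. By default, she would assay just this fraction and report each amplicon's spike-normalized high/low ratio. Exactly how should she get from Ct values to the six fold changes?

The required quantity is RNA copies per nucleus in the chromatin fraction. Equal numbers of nuclei supply the denominator, and an equal amount of spike in each sample corrects for extraction and reverse transcription.

Nitrate may change transcription, splicing or intron decay, and any of these could alter a segment's abundance. That would complicate a claim about mechanism, but an inventory counts copies whatever their cause, so no other fraction is needed. Nitrate may also change housekeeping RNAs or the gene's own exons, and dividing by either would distort the answer. The added spike cannot respond in that way. Any shift in cell-cycle distribution is likewise part of a per-nucleus average.

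The spike does not track losses before its addition, but the preparations are handled alike, the purity controls would reveal unequal fractionation, and replicate cultures capture random pellet losses. DNase and no-RT controls address genomic DNA. Differences in priming among segments cancel because each amplicon is compared only with itself.

She should therefore average the technical replicate Cts for each amplicon in each culture. With E as the measured amplification factor per cycle, equal to 2 for perfect doubling, each segment's normalized log2 abundance is y = Ct(spike) × log2 E(spike) − Ct(segment) × log2 E(segment). She then calculates D as the mean y of the four high-nitrate cultures minus the mean y of the four low-nitrate cultures. The fold change is 2^D. For illustration, at perfect efficiency, a segment appearing 2.5 cycles earlier in high nitrate, with the spike 0.5 cycles earlier, gives D = 2 and a fourfold increase.

A two-sample t interval on the y values, with four cultures per group, gives limits for D, and raising 2 to each limit gives the fold-change interval. Repeating this for all six segments completes the calculation. Her default carries little risk of misrepresenting the quantity she needs, and she should report the six spike-normalized ratios as planned.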